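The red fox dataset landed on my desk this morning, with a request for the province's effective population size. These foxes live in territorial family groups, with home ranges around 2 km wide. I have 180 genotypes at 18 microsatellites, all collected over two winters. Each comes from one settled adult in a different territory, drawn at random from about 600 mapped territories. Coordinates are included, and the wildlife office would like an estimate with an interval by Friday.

The usual approach is to put every genotype into COLONY, and its flaw is that pups sampled together at home can inflate sibling frequency and depress Ne. People then remove nearby relatives, which brings its own risk. In a near-census, extending that removal beyond a territory can lower the estimate by a third or more, although theory predicts a rise. The evidence is thin and comes from wolves, but with such data I would thin within one home range and compare distances against demography.

Here, though, I have one settled adult from each randomly chosen territory. There are no undispersed litters, and most of the population is unsampled. Any siblings turned up by chance, and their frequency is the very signal I need. I can keep everyone, with no exclusion distance to tune.

I'll proceed normally.

1. I'll check for duplicate genotypes and unreliable loci, and set genotyping error rates.
2. I'll treat the two winters as a single period, since they fall within about one generation, and note that the adults may differ in age.
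3. I'll run the full-likelihood method on all valid genotypes, allowing polygamy, and repeat with different random seeds to check convergence.
4. I'll confirm that my sample is of the same order as the estimated Ne. If Ne is far larger, few sibling pairs will support it and precision will be poor.
5. If the office has lifetime breeding records, I'll compare with Ne = (kN − 1)/(k − 1 + V/k). N means territorial adults, and k and V are the mean and variance of offspring that secure territories over completed lives. I won't borrow the wolf shortcut of equating Ne with family groups, since foxes need their own calibration.

On Friday I'll send the unthinned estimate, its confidence interval and the sample size.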